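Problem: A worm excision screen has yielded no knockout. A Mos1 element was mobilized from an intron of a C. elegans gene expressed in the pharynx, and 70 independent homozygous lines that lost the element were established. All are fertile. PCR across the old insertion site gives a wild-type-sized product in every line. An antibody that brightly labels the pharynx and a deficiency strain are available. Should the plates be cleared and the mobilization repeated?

Possible cause: PCR overlooks tiny deletions and anything beyond the primers. A line can lack protein despite complete excision and intact exons. Evidence for this is limited to one fly Minos allele, so test your own plates before discarding any or choosing a control.

Remedy:

1. Confirm that pharyngeal staining vanishes in a known null or homozygous deficiency embryos.
2. Stain all 70 lines beside positive and null controls. In unsaturated images, take S as mean pharyngeal intensity minus that image's background.
3. Calculate (S_line − S_null)/(S_control − S_null). Keep lines that repeatedly fall below the range of control worms.
4. Cross these to the deficiency, comparing staining and phenotype with the corresponding heterozygotes. Keep those that fail to complement, and test cDNA rescue.
5. Sequence the entire gene, introns included, against the parent and a precise excision with normal protein and phenotype.

Retain confirmed alleles even if their sequence looks harmless. If the antibody fails validation, or you specifically need a coding deletion, continue with PCR and accept possible losses.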